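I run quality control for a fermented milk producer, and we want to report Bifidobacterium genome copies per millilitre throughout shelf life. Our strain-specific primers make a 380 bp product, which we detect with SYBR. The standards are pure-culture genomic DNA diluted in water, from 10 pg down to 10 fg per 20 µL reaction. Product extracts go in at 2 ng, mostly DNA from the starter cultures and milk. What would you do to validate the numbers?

Begin by giving every reaction a similar minimum of DNA. Even your top standard supplies just 0.0005 ng/µL, compared with 0.1 ng/µL in product wells. At this amplicon length, such dilute genomic DNA can amplify much less efficiently, which would overstate your counts while the calibration still passes ordinary checks.

Choose a plasmid that your primers cannot bind, and add 1 µL of a 1 ng/µL stock per reaction to the entire master mix. That provides 0.05 ng/µL to standards, products and negative controls alike.

Next, compare how the wells actually amplify. Load data without baseline subtraction into LinRegPCR, let it find each baseline, and fit four to six exponential cycles on a log10 scale. The percentage you want is 100 × (10^slope − 1). Standards and products should match, somewhere from 70% to 110%.

The approach has not been widely tested and depends on the mix, so include a set without the plasmid. Finally, check that negatives stay negative and that shifting the threshold tenfold barely changes your counts.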